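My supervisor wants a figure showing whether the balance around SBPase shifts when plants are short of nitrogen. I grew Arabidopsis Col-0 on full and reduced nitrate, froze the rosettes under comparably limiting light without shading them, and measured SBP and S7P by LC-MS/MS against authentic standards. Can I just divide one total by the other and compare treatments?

Yes. Totals become misleading when much of the measured SBP lies outside the working cycle, as in cassava and maize, where a large share fails to label in ¹³CO₂. You have Arabidopsis, which has not shown that behaviour, so the ordinary calculation is reasonable.

Divide SBP by S7P for each rosette, compare the log ratios across biological replicates, and describe them as ratios of total amounts. An increase suggests that SBPase has slowed relative to neighbouring enzymes, although it does not establish that SBPase controls assimilation.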